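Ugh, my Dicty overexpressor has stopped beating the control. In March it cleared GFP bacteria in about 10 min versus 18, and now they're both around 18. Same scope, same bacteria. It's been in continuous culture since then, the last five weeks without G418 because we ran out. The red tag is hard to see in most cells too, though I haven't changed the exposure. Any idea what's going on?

Your cells have most likely lost expression. Five weeks without G418 is plenty of time for low expressers to take over, especially if the protein slows growth or the plasmid is extrachromosomal. The faded red tag fits, and the control holding at 18 minutes suggests the assay is fine.

I'd thaw a vial frozen around March or earlier, along with its matching vector control. Let them recover for about 24 hours, then add G418 at your original concentration, usually 10 to 20 µg/ml. Give them about a week, and check the red signal before filming. Put some untransformed cells in the new G418 too, as they should die within that time.

For a quick answer while you wait, film the current culture and score the remaining bright red cells separately from the dim ones. If the bright ones still clear bacteria in about 10 minutes, you have your explanation. A western blot against the tag, comparing current and thawed cells, will confirm it. If even cells as bright as those in March take 18 minutes, suspect drift from long culture or a rearranged construct, and the early vial is still your best fix.

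If you have nothing frozen, put the culture back under selection and sort or clone the red cells. That may work, but resistance can persist without expression, so I'd retransform a fresh parent in parallel, with empty vector alongside. Allow two to three weeks. If fresh, bright transformants show no advantage either, the March result may have been peculiar to that line.

Once it's working, freeze plenty of vials, keep the cells under selection and go back to a new vial every three to four weeks. Wash the G418 out of both lines the day before each assay so it doesn't harm the bacteria. Also check when the tag began fading in your saved images, because experiments since then may understate the effect.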